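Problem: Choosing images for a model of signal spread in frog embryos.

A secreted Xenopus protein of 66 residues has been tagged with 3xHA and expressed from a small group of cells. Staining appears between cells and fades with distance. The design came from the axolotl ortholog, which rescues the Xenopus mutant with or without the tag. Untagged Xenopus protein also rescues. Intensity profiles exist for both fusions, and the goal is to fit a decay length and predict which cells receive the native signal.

**Check first.** Establish that the Xenopus fusion rescues before fitting its profile. The axolotl result cannot vouch for it, because an identical insertion can spare one small ortholog and wholly disable another. Inactive protein may still appear between cells, while altered binding or uptake changes how far it travels.

**Remedy.**

1. Score rescue quantitatively beside wild-type, mutant and untagged rescue embryos. Verify secretion and band size.
2. Prepare a single HA version and a different insertion site concurrently, retaining the axolotl construct.
3. If several independent batches secrete intact fusion without rescue, exclude its profiles and switch constructs. More embryos will not help.
4. Fit background-subtracted profiles from an active fusion, using I(x) = I₀ exp(−x/λ) if the decline is exponential, where x is distance and λ is decay length. If only the axolotl fusion works, label λ a surrogate estimate.
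5. Blot fractions for untagged Xenopus protein, with compartment markers and a lysis control.

**Limit.** Matching compartments do not prove matching ranges. Test the predicted reach against responses to untagged protein.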